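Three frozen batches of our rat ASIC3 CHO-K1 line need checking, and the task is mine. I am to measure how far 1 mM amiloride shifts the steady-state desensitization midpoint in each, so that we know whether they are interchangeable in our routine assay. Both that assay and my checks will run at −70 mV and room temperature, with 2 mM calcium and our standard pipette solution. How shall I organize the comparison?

This shift needs care when someone expects it to survive depolarization, because little of it remains at +50 mV with sodium in the pipette. It also can't be pinned to an extracellular site just because a mutation removes it. But my measurements and their intended use are both at −70 mV, and I am making no claim about where the drug binds. I can expect a readily measurable acidic shift of roughly 0.4–0.7 pH units, and a second voltage wouldn't help me choose among batches.

I'll interleave the batches across recording days and use shared solutions. Each cell gets a series of conditioning pH values, with and without amiloride, followed by drug-free pH 6 tests normalized to steps from pH 8. Conditioning time will match our routine assay exactly, since the drug slows onset. Then I'll fit both midpoints and take their difference.

I'll stay at −70 mV and accept the batches if their baseline midpoints and shifts agree within our normal assay tolerance.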